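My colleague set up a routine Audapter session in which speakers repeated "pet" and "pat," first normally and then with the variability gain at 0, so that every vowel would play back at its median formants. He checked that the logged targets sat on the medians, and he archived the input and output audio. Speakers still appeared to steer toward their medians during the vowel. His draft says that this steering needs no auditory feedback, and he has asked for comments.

The draft assumes that speakers had no deviation left to hear, but the logs establish only what was requested. Imperfect formant estimates and filters can leave around half of natural deviation at gain 0, even on equipment that magnifies accurately. That figure is thinly supported across setups, so he needs his own.

He should run both archived signals through an independent offline tracker and average over matching windows, at 5–30% and 40–60% of the vowel. Each formant becomes c = 1200 × log2(F / baseline median), with offline medians specific to speaker, vowel and window. From D = sqrt(c1² + c2²), he can obtain R = mean heard D / mean produced D and report it for everyone. The normal block should give about 1. Bad tracks and constant offsets need checking, and an R of 1 or more at gain 0 marks a failed manipulation.

If substantial deviation remains, speakers may have used it, although its audibility is unknown. He could then write that the measured reduction did not detectably change steering. His stronger claim requires negligible heard deviation from early in the vowel.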